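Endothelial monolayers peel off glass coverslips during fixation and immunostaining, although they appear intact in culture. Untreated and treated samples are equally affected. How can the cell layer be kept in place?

The likeliest cause is weak attachment to glass. Use acid-washed coverslips coated with fibronectin at 10 µg/mL for an hour at 37°C. If cells still lift, crosslink a gelatin coating with 0.5% glutaraldehyde for 15 minutes, quench with glycine, and rinse thoroughly before seeding. Fix within a day or two of confluence, since overgrown layers peel as sheets.

Handling is the other suspect, particularly if lifting begins at the first rinse. Cold or calcium-free PBS loosens junctions, so skip that rinse and add warm 4% formaldehyde in PBS with calcium and magnesium for 10 to 15 minutes. Permeabilize with 0.1% Triton for 5 minutes, pipette down the wall, and avoid vacuum aspiration, shaking and drying.

If peeling persists, switch to tissue-culture-treated polymer imaging slides.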